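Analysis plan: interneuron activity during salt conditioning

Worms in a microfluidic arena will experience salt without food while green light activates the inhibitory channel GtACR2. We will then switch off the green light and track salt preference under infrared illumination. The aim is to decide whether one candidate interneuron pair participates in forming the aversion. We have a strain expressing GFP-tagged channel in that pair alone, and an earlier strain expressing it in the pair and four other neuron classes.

Both strains will be retained. Inhibiting the pair alone could have no effect if parallel cells take over, and we would then wrongly dismiss it. Our main test will instead inhibit the larger group and release the pair from inhibition.

After cataloging expression across animals, we will cross conditioning or mock conditioning with light or darkness and estimate the interaction. Worms raised without retinal will control for illumination. Unlit worms must learn, and light alone must leave later salt attraction intact.

If light blocks learning in the earlier strain, we will add sense and antisense GtACR2 RNA under a promoter that overlaps its pattern only in the candidate pair. Imaging must show that the tagged channel disappears there and persists elsewhere, because knockdown can spread. The primary contrast will be learning under light with versus without knockdown.

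Recovery will implicate the pair as part of a circuit, even if the selective strain learns normally. That discrepancy could reflect either compensation or unequal inhibition. Support for this design comes from chemical silencing in odor learning, so its success here is uncertain.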